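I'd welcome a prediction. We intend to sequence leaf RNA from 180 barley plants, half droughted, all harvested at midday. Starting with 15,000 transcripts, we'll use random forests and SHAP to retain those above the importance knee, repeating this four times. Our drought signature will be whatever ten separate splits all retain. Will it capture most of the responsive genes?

You're keeping only the common ground among repeated selections from a redundant pool. That can be very small, since each selection may pick different representatives of the same signal, and one omission is final.

Co-regulated transcripts supply that redundancy here. I suspect you'll classify the plants well but recover few responsive genes, making the drought response look misleadingly simple.

How few may depend on your metric. For microbiome annotations, Gini averaged over forests can produce a consensus when equally accurate SHAP selection produces none. Even there the findings are mixed, so test it in barley. Average normalized Gini scores from 20 independently seeded forests per training set, cut at the knee, and compare each transcript's selection frequency with SHAP's on the same ten splits. Keep every round's list and inspect the first two especially, because with easily distinguished treatments, further pruning can remove responsive genes while accuracy stays high.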